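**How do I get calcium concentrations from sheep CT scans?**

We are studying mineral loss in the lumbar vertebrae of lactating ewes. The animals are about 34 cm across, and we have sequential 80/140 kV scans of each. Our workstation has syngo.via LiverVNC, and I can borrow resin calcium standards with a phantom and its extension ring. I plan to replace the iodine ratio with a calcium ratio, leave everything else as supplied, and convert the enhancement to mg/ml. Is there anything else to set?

**Best answer**

Yes, switch off the iodine beam-hardening correction. It assumes you have entered a head-sized iodine ratio and rescales it for the animal. Calcium's ratio varies less with size, so the adjustment overshoots. In your ewes, expect leftover calcium in the virtual non-contrast (VNC) image and concentrations about a fifth too low. Entering a sheep-sized ratio with the correction on counts size twice.

Scan several standards at about 34 cm, regress 80 kV HU on 140 kV HU, and enter the slope. Repeat without the ring before predicting any bias on your machine. The ratio can climb with size in sequential scans but drop in split-filter scans, where the correction can drive calcium to either end of the HU scale.

Pick basis materials that match the background, such as fat and resin for the standards, and calibrate enhancement against concentration at each size. Then compare VNC values with a calcium-free insert. Residuals that grow with concentration mean your ratio is too high, and falling ones mean it is too low. Do run this check, since the evidence comes from one scanner and software version.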